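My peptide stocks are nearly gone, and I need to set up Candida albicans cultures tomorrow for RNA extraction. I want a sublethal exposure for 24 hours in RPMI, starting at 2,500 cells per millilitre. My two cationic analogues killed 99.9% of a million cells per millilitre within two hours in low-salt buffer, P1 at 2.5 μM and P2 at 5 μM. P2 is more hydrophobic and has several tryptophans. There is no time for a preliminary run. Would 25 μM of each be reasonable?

That could suit P1, but it may stop the P2 cultures growing altogether. I would try 1.25 to 2.5 μM for P2, which is one quarter to one half of its buffer killing concentration. For P1, try 8 to 15 times its buffer value, or about 20 to 38 μM.

P2's composition suggests that it tolerates salt. You will also have 400 times fewer cells, a much longer exposure and no need to kill them, which together can cancel a small salt penalty. P2 may therefore suppress growth at about 5 μM. P1 could lose most of its activity in RPMI despite being stronger in buffer.

These are extrapolations from very few peptides, and composition is only a clue. Spend some remaining stock on a parallel plate with twofold dilutions from about 0.4 to 100 μM, read by XTT. Extract RNA only if cultures grew substantially, lagged behind controls and mostly kept intact membranes. Otherwise, repeat at one quarter to one half of the concentration that gave 90% inhibition for that peptide.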